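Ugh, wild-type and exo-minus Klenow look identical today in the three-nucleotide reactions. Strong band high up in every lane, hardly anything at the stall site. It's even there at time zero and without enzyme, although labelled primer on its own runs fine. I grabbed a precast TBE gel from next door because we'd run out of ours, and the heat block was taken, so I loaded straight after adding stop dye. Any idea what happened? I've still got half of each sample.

Your high band is almost certainly primer still annealed to template. It appears without enzyme, so it isn't extension, and primer alone runs normally because it has no partner. The borrowed gel was probably native TBE, and skipping the heat can leave duplex intact even on a urea gel. Either would hide any difference between the enzymes.

Your remaining samples should be fine:

1. Check the gel's packet for urea, and get or pour a 15 to 20% gel containing 7 to 8 M. Heating alone won't reliably rescue a native gel.
2. Make sure the stop dye is denaturing. You want at least an equal volume of 95% formamide with about 20 mM EDTA.
3. Pre-run a homemade gel for 20 to 30 minutes, or follow the precast instructions, and flush the urea from the wells.
4. Heat the samples at 95°C for five minutes, chill on ice and load promptly. Use only half of what's left, with primer alone alongside.

The time-zero and no-enzyme bands should now line up with free primer, and you can then compare the enzymes.

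If some high band persists in those controls, the strands are probably reannealing. Add unlabelled primer at tenfold excess over template before reheating. An unlabelled full-length complement of the template works even better, because it also competes with extended products.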